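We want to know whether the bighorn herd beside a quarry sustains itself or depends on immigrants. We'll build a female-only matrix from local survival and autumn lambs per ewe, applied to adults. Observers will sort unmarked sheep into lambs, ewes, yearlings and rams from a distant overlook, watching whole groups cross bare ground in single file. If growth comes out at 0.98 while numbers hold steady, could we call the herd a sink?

Hidden lambs are the usual objection to such counts, but animals filing across bare ground leave little room for that.

Seeing every individual is different from labeling it correctly, though, and your conclusion hangs on a small gap in a figure built from those labels. Where unproductive individuals resemble productive ones, they get a share of the output in the field calculation. That share vanishes when the model leaves them out.

From your overlook, an unknown and shifting fraction of yearlings, males included, will probably be entered as ewes, even with a yearling category available. If most are, calculated growth can fall by around three percentage points, which exceeds your whole deficit. A self-sustaining herd could thus score 0.98, and you would infer immigrants and perhaps blame the quarry. That result alone wouldn't establish a sink.

Before interpreting it, combine ewes with every yearling, regardless of sex, and divide lambs by that total to obtain each year's R. Have the model reconstruct the same total, so that female lambs equal 0.5 × R × (A + 2Y), where A and Y are adult and yearling females in the autumn when the lambs are counted. Using Y twice is bookkeeping for the absent males and says nothing about breeding. If independent data show unequal encounters, replace 2 with one plus the yearling males per yearling female. Argue for a sink only if growth, with its uncertainty, still lies below one.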